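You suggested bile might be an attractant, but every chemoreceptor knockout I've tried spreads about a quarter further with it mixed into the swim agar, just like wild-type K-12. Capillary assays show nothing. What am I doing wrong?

Probably nothing. My best bet is that bile is softening your agar. Bile salts can weaken 0.3% agar even at 0.1%, which would let all your strains spread further. Your knockouts and capillaries both argue against my attractant suggestion, and bile mixed evenly into agar provides no initial gradient.

Whether softening explains the whole gain needs checking. Compare how far identical small beads sink in uninoculated plates with and without bile at assay temperature, using one agar batch with matched volumes and drying times. If the bile plates are softer, pour them at 0.3, 0.35, 0.4 and 0.45% agar and match the control by firmness, never by halo size. Losing the gain at matched firmness points to the gel.

Check too whether the extra spread lies within the agar or as a film on top or underneath. An unrelated surfactant, such as 0.02% Tween 80, helps test for wetting. Include a nonmotile fliC or motA mutant, which should stay at the stab. If it spreads, dry the plates longer and stab only halfway down. Neither control rules out softening.

Next comes a change in swimming speed or tumbling. Track cells in liquid, where the gel cannot interfere, after a few minutes in bile and after several generations in it. Keep bile present, since a response may fade without it. An immediate change suggests an effect on the motor or signalling, whereas a delayed one suggests altered flagellar expression.

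The third candidate is growth, since halo expansion depends on growth rate and on the gradients cells create by consuming nutrients. Crude bile can supply some nutrients, so run growth curves in the matching broth and try purified sodium cholate. Measure halos hourly too, to distinguish an earlier start from faster expansion.

I would do the firmness check and growth curves first, as both fit into one day. Single knockouts leave receptor redundancy formally possible, but I would drop attraction provided your capillaries respond to a positive control such as 1 mM aspartate. If none of these tests explains it, report the result as bile-enhanced spreading in soft agar, cause unresolved, with no detectable attraction.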